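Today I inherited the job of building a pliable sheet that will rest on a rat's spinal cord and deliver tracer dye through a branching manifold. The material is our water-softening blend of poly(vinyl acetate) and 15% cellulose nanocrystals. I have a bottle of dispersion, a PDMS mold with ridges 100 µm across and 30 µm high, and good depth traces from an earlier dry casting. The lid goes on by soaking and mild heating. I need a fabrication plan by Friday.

The natural first move is to cast, dry, peel and bond, especially with traces this good. But I would then lose half or more of the depth during soaking and bonding, leaving perhaps 8–15 µm. Embossing flat stock would hardly mark it.

So after a week of vacuum drying at 60 °C, I will keep the film on its mold and press it between PTFE sheets at 90 °C for an hour, then cool and peel. The lid gets pressed on its slab. With no established pressure to copy, I must find the lowest that carries test pieces through bonding. Both layers then soak overnight in deionized water at 20 °C and bond at 50 °C for 15 minutes.

I also need a new mold. Pressing won't stop a wet 100 µm roof from sticking down after implantation, so I will make the branches about 50 µm wide. Evidence for that width is sparse, and I should check flow in place. Before surgery, I will section bonded spares and confirm that submerged sheets leak no air.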